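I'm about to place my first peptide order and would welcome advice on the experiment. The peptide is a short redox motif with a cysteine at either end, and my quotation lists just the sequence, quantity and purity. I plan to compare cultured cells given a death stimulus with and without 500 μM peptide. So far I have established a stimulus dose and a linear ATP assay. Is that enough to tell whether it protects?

Amend the order to request an acetylated N-terminus and an amidated C-terminus. As quoted, you will probably receive free ends, and with terminal cysteines you should then anticipate cell damage at 500 μM, even if the capped molecule is protective. Read the full methods behind your sequence, since abbreviations often hide the caps, and confirm Ac- and -NH2 on delivery. Get a similarly capped serine analog to test whether thiols matter.

Your two groups also cannot separate peptide toxicity from killing by the stimulus. Add peptide-only wells spanning 10–600 μM under otherwise identical conditions. Work out 100 × (treated − blank)/(untreated − blank), and proceed at concentrations scoring around 90% or better. Little is known about where the uncapped form becomes harmful, so include a small batch if you want to check directly.

For the challenge, reduce the capped peptide for 30 minutes at 37°C with at least one dithiothreitol per disulfide, matching that carryover in controls. Add it with the stimulus, and pair your ATP readings with a membrane integrity stain.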